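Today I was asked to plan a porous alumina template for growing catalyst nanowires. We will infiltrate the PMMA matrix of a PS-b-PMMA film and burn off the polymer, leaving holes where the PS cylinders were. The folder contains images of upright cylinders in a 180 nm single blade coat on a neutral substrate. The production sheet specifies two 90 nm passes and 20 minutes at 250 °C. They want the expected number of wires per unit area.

I could count cylinders in those images, but a hole only yields an upright wire if it runs through the film, and the images show a different coating history. Two coats apparently microphase-separate before their boundary heals. The domains then slow mixing, so twenty minutes of heat may preserve the early orientation. PS cylinders can stand up in one coat yet lie flat in two, which could leave almost no usable holes.

First, I will measure thickness after each pass. Readings near 90 and 180 nm would suggest that the bottom coat survives, whereas substantial dissolution should weaken the effect. If the recipe needs tuning, I will start at 1–3 wt% in toluene, 15–35 mm/s, and a gap near 50 µm.

Second, and most important, I will anneal a single 90 nm coat. If its cylinders lie flat, I expect a horizontal stack. If they stand, they may register and fuse. That is only a working prediction, since the buried boundary is neither a substrate nor a free surface.

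Third, I will confirm that both passes use the same polymer. With unlike polymers, I would vary the coating order and expect stacked native structures followed by hybrids. Pre-annealing the bottom coat would make it a stronger template.

Fourth, I will quench two-pass samples below the glass transition at about 5, 60, 300 and 1200 seconds, alongside single coats of matching thickness and composition. Differences that remain would point to kinetic trapping. Separate early ordering is an inference, so I want this check.

Fifth, I will infiltrate, remove the polymer, and trace the channels in cross-section. A missing seam would not show that layering was harmless.

I will quote the density of through-channels in the two-pass film as the upper limit on wire density. If the channels lie flat, I will recommend returning to one pass.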